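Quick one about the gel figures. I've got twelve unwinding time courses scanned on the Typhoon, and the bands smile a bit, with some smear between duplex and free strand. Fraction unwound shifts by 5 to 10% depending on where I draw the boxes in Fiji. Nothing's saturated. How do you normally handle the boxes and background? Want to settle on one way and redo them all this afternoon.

I'd use whole-lane profiles with one fixed rule for the boundary. Each lane then follows its own bands, which takes care of most of the smile. Your 5 to 10% probably comes from including different amounts of smear.

1. Start with linear data. Typhoon .gel files are square-root encoded, so use the Linearize GelData plugin unless your importer has already converted them.
2. Draw a tall rectangle over the central half to two thirds of the lane, from above the duplex to below the free strand. Keep its size constant across the gel and save the positions in the ROI Manager.
3. Plot the profiles with the Gels tool and draw a straight baseline between the empty regions outside the two bands. Avoid joining valleys or using a small rolling ball, since both subtract real smear.
4. Divide each profile where the free-strand peak begins, taking its width from the boiled control and positioning that window on each lane's own peak. Count everything above it as not unwound. The smear is often duplex that came apart during the run, so this is the conservative choice.
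5. Calculate F as free strand divided by total lane signal. Correct it as (F − F0)/(Fb − F0), where F0 is the time-zero value and Fb is the boiled control. If you have no boiled lane, take the window from a late time point and set Fb to 1.

Before doing all twelve, analyse your cleanest and worst gels with the smear counted each way. If the rate constants agree within your replicate scatter, carry on. If they don't, keep the rule above and report the range. Smear that rises and then falls during the reaction could be an intermediate, and is worth plotting separately.

Paste the raw areas into one spreadsheet as three columns for duplex, smear and free strand, so you can change the rule later without redrawing anything.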